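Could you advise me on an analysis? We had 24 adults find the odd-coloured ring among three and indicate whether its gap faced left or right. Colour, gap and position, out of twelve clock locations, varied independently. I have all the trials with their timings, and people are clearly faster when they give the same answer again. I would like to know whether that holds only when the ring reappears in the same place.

Look beyond the last trial, because priming that seems place-bound there can surface elsewhere from two or more trials back. The evidence is sparse, so measure this yourself. Fit response repetition, position and their interaction for eight lags simultaneously, adjusting for colour. Estimate and contrast the changed-place benefit at lag one and across older lags chosen beforehand. Say "only in the same place" only if both intervals exclude a meaningful gain. Then compare AIC for full transfer, zero transfer and transfer declining exponentially with distance, since either extreme could miss partial spread.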